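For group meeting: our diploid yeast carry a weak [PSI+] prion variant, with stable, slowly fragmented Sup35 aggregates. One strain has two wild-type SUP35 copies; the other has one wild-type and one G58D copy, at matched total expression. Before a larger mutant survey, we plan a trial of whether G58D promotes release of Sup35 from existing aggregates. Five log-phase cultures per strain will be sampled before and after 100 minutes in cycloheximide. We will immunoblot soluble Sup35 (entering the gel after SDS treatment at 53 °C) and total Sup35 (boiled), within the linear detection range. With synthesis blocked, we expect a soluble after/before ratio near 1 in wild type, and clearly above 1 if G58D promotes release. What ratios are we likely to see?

Let's start with the blot. Treatment at 53 °C should leave the amyloid intact, boiling gives the total, and you're in the linear range. Degradation could lower the soluble signal, but the boiled samples will show that. Matched expression removes dosage as an explanation.

Now, what does cycloheximide do to the soluble pool? It cuts off the supply, and it also stops the growth that dilutes the aggregates. It doesn't stop existing fibre ends from capturing soluble Sup35. So a ratio of 1 requires capture to be negligible or balanced by release. Is it? In growing cells, aggregated Sup35 has to double every generation, so there must be a net flow into aggregates. That flow should continue when synthesis stops.

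We can put a rough size on it. Suppose a quarter to a half of the Sup35 is soluble in your weak variant, and 100 minutes is about one doubling. Maintaining the aggregates then takes a net capture rate of one to three times the growth rate. If that rate constant holds, the after/before ratio would be about 0.5 to 0.1. Those are illustrative numbers, and release or slowing capture would raise them, but slow fragmentation doesn't get us back to 1.

What about G58D? If that strain stably carries the prion, it too starts with net flow into aggregates. Release might overtake capture later, as fragmentation continues without new protein, and a rise above 1 at constant total would be good evidence of release. But substantial release could also leave the ratio below 1. And simply beating wild type wouldn't settle it, because G58D could just be captured more slowly.

So I expect wild type clearly below 1, and G58D probably higher, though not necessarily above 1. Before the survey, I'd run this trial as a time course, extending past 100 minutes and normalizing soluble to total Sup35. A rise would demonstrate net release, whereas a slower fall alone would leave release and impaired capture unresolved.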